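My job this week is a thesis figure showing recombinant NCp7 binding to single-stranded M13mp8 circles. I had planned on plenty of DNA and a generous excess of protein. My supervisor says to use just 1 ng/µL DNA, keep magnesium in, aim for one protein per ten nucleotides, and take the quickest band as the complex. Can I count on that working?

My original plan would encourage aggregates, leaving smears and glowing wells that I could easily mistake for the shift. Individual complexes go the other way, because NCp7 tightens each circle until it overtakes free DNA.

So yes, I can rely on that readout. Acceleration is established for this protein on M13 circles in 1% agarose. The overnight run is simply a recommendation that hasn't been weighed against other formats.

My DNA comes to about 3 µM nucleotides, so I'll bracket 300 nM protein and go just past 375 nM. I'll incubate everything, including a no-protein tube, for 30 minutes at 37 °C in 20 mM Tris-HCl pH 7.4 with 100 mM NaCl, 1 mM MgCl₂ and 1 mM DTT. The 25 cm gel will run in 0.5× TBE at 3 V/cm for 17–18 hours at room temperature, and I'll stain next morning.

Any smearing gets noted as aggregation, and I'll respond by diluting both partners at one protein per ten nucleotides. The arrow marking the complex goes on the fast band.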